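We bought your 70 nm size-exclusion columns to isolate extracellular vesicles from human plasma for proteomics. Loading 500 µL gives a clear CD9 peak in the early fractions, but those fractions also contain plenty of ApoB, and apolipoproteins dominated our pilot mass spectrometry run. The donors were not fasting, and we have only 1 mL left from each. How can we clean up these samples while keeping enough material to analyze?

ApoB lipoproteins overlap vesicles in size, especially after meals, so another column pass will help little. Add a density step.

Thaw the plasma once, spin at 2,500 g for 15 minutes and collect beneath any fat layer. Run two 500 µL loads, pool the earliest CD9-positive fractions and concentrate by ultrafiltration. Adjust to 40% iodixanol, overlay with 30%, 10% and buffer, and spin at 100,000 g overnight. Most ApoB floats higher, while vesicles gather near the 10/30% interface. Expect substantial losses, so use low-binding tubes and SP3 digestion.

Without an ultracentrifuge, or if recovery is poor, capture with mixed CD9/CD63/CD81 magnetic beads, accepting selection for those markers. ApoB immunodepletion is another option, but can remove vesicles too.

Pilot on spare nonfasting plasma, tracking CD9 and ApoB before committing donor samples.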